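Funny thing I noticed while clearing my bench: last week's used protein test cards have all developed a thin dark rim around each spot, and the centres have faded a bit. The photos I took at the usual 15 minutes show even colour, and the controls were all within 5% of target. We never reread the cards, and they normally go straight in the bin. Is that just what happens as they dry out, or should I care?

That's just what happens as they dry, and you don't need to do anything about it. Liquid evaporates fastest at the edge of a spot, so it flows outwards and carries dissolved dye and salts with it. That leaves a thin dark rim and a paler centre, much like a coffee ring. A week of light and air on the bench can fade the colour a little more.

Your result is the colour at 15 minutes, and your photos show even spots with controls within 5% of target. What the cards do afterwards has no bearing on those numbers, so there is nothing to repeat. If you ever need to check a result, go back to the photo, since an old card won't give a valid reading.

It would only matter if rims began appearing within the 15 minutes, which can happen in a very dry room or a draught. A lid over the cards while they develop usually fixes that. As it is, carry on as usual and put last week's cards in the bin.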